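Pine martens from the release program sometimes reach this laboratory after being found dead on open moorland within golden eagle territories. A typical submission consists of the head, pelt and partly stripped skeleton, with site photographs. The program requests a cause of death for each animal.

1. Search the mouth first and have any feathers identified. A marten may bite its attacker, and feathers can remain after the wounds are eaten.
2. Skin the upper neck and shoulders even if the skull is undamaged, because talon punctures that bled indicate an eagle kill.
3. Treat severed ribs as feeding damage, which eagles also cause.
4. Report eagle feathers in the mouth as probable eagle predation unless another killer is indicated. Their absence excludes nothing.
5. Check site photographs for tracks and struggle, because these signs rest on limited Arctic fox evidence and apply only tentatively to martens.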